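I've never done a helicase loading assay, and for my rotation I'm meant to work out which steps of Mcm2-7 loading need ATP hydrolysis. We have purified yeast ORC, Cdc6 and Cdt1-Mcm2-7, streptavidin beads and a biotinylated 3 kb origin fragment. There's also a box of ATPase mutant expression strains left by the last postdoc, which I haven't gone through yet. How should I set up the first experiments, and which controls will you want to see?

Start by getting wild-type loading working, comparing ATP with ATPγS, each followed by a low-salt or high-salt wash. Low salt retains recruited proteins, whereas only loaded Mcm2-7 survives high salt. With ATP you should see salt-resistant Mcm2-7. With ATPγS you should see ORC, Cdc6, Cdt1 and Mcm2-7 after low salt, and almost nothing after high salt.

For a 40 µl reaction, try 1 pmol of bead-bound DNA, 25 nM ORC, 50 nM Cdc6 and 100 nM Cdt1-Mcm2-7. Use 25 mM HEPES pH 7.6, 100 mM potassium acetate, 10 mM magnesium acetate, 0.02% NP-40, 5% glycerol, 1 mM DTT and 3 to 5 mM nucleotide. Shake at 30 °C for 20 to 30 minutes, then wash twice with buffer containing either 300 mM potassium acetate or 500 mM NaCl. Release the DNA with nuclease, which leaves bead-stuck protein behind, and silver stain alongside an input dilution series. Use fresh Cdc6 aliquots, since it loses activity easily, and never let the beads dry.

I would want reactions lacking ORC, Cdc6, DNA and nucleotide, each omitted separately. An origin mutant is useful too, though it may need competitor DNA to show a difference, because purified ORC also loads at nonspecific sites.

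ATPγS affects every ATPase at once, so assigning steps takes mutants. Inventory the box now and sequence what you need, looking for Orc4 R267A, Cdc6 Walker B or sensor mutants, and Mcm arginine-finger mutants. Walker A mutants disrupt ATP binding, so they answer a different question. Purify two or three alongside wild type and compare both washes over a time course, with Mcm2-7 complex integrity checked.

Orc4 R267A can also lose ATP-stimulated origin binding, so poor loading needn't reflect lost hydrolysis. Compare it with wild type by gel shift in your buffer, using ORC alone with ATP, ATPγS or no nucleotide. If it binds poorly where wild type with ATPγS binds well, it has a separate binding defect. Also titrate ORC and salt (try 250 to 350 mM potassium glutamate) during loading, since mild conditions can hide this.

Expect Mcm hydrolysis to matter most for loading itself. Cdc6 hydrolysis mainly clears failed intermediates, and ORC hydrolysis has been linked to repeated rounds, so those mutants may look nearly normal in mild buffer. Normal recruitment with little salt-resistant product places a defect after recruitment, and negative-stain EM can then show whether double hexamers form.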